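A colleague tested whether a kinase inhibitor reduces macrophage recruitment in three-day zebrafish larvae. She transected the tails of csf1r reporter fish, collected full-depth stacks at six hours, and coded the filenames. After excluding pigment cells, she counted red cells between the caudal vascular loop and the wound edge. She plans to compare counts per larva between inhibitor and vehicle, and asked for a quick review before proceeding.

Her count is suitable, and she can proceed with the comparison.

Red cell counts at tail wounds need extra care when the label is mpeg1:mCherry (gl23). That line also marks some neutrophils, which can make up about a seventh of all labeled cells at six hours when it is paired with mpx:GFP (i114). A drug acting only on neutrophils can then seem to reduce macrophages. With those fish, one includes the green reporter and assigns evenly double-colored cells to the neutrophil total.

Her larvae carry a csf1r reporter, however, which does not show this overlap with mpx:GFP. Its relevant complication is that it labels pigment cells, and she has already removed those. She has no reason to add a neutrophil cross or subtract anything from her numbers.

She should keep the same region and threshold across groups, treat each larva as one observation, and report the difference between inhibitor and vehicle with a confidence interval. A lower count can be read in the ordinary way, as fewer macrophages at the wound.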